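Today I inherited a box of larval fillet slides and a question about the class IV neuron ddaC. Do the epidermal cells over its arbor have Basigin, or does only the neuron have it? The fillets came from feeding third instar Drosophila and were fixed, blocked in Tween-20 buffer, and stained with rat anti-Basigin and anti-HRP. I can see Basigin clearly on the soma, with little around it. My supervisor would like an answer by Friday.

Epidermal Basigin can escape detection in fixed-first fillets while neuronal Basigin stains normally. That clear soma therefore tells me nothing about its neighbors. I'll dissect more larvae and give them 15 minutes of primary before any fixative, at room temperature, trying 1:100 in plain saline. Rinsing and fixation come next. I'll keep Tween-20 for the remaining steps, since the rat antibody is said to need it instead of Triton X-100. My answer will rest on whether epidermal borders then stand out above a no-primary control.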